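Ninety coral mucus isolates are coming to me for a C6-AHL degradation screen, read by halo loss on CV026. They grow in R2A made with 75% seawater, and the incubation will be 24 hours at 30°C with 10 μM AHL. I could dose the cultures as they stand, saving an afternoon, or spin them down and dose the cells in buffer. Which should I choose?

The quick route asks one liquid to do two jobs: feed the cells and leave the signal readable. A liquid chosen for the first has no obligation to do the second, and when I'm measuring loss, its failure looks like my success. Seawater R2A can fail in just this way, leaving no halo from 10 μM AHL even without an inoculum. I'd have ninety apparent hits, with any real ones hidden among them. As the cause is unidentified, I can't trust a tweak to the recipe.

I'll spend the afternoon, then. After growth in R2A, each 0.5 mL sample gets pelleted, washed and taken up in 0.5 mL of phosphate-buffered saline with the AHL. I'll try the buffer without cells first, and again alongside the screen. Pale wells go on my list only when that control is plainly purple and the sample's pH is below 7.5.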